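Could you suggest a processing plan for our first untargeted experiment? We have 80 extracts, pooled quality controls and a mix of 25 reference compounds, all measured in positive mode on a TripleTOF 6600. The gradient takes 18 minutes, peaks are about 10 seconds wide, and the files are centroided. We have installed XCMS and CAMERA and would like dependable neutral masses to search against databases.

Your most consequential choice is centWave's prefilter. By default it keeps only traces with three scans of at least 100. In files like yours, that can remove most adducts and fragments but few protonated ions. The table then looks healthy, yet CAMERA lacks the second ion it needs to calculate a mass.

1. Build an answer key from your reference mix. Cover strong, faint, early and late compounds, and record the adducts and fragments that co-elute with each in the raw data.
2. Pick peaks with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. That width suits your peaks. Processing will slow down, and the feature count may more than double.
3. Try several prefilter and `snthresh` values, and adopt the strictest that retain your key. A lower `snthresh` cannot undo prefilter losses. Expect little from fine adjustments to tolerance or width, and avoid any optimizer that leaves the prefilter out.
4. Form retention time groups with `groupFWHM`, then annotate both with and without `groupCorr`. Real adducts sometimes shift or change shape, so ease the cutoff if known pairs split.
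5. Count the references given correct masses. For each miss, ask whether the companion went undetected, landed in another group, or had no adduct rule.
6. Carry unannotated features forward as provisional [M+H]+ ions. Both findMAIN and mzAdan accept single ions, at the price of more candidates to verify.
7. Overlay extracted ion chromatograms before trusting a pairing. Creatinine, for instance, exactly matches creatine minus water. Inspect unusual mass errors as well, because an apparent [M+K]+ about 9 mDa too low may be [M+Ca-H]+.

Support for this plan comes from a narrow range of samples and instruments, and it does not address false discoveries or quantitative precision. Run your mix with the default as well to see how much it matters for you.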